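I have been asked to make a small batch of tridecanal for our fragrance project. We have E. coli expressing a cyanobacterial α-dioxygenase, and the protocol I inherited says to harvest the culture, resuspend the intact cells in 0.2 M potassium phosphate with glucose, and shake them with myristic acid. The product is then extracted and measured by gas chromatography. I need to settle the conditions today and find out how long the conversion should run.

I should keep the phosphate and run an ordinary time course. The buffer gave me pause, because purified α-dioxygenases can lose much of their activity in it. That matters when the enzyme is directly exposed, as when someone measures its pH profile in a universal mixture. For that job I would begin with separate acetate, Tris and glycine buffers.

My enzyme, however, stays inside intact cells. Whole cells can convert fatty acids in phosphate at this concentration, probably because they regulate their internal phosphate. I also only need product, and am making no claim about the enzyme's own pH optimum. A buffer comparison would not help me choose a harvest time.

I will set up replicate flasks with plenty of headspace, since the reaction consumes oxygen, and include empty-vector cells as a control. I will sample at the start and at intervals, extract with an internal standard, and quantify both tridecanal and remaining myristic acid. The point at which the aldehyde stops accumulating will set the running time for the batch.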